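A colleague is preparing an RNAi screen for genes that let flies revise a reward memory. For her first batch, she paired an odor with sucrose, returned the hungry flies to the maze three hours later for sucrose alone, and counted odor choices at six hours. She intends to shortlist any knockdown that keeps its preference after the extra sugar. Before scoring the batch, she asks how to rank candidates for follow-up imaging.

Move the second sugar exposure into housing-type agar vials with no added odor, and repeat the batch before ranking anything. Even normal flies keep their preference after sucrose in maze tubes, so her current rule could shortlist every line that learns. A novel odor would likewise preserve memory and create false hits. Training can stay where it is, because vial exposure works after either maze or vial training.

Split each genotype between vials lined with dried sucrose paper and vials lined with plain paper. Expose them in parallel for five minutes at the three-hour mark, return them to sugar-free agar, and test at six hours. Score (rewarded-odor choices − other choices)/total, averaging reciprocal sets, with at least ten replicates per condition.

First confirm that genetic controls lose performance after sucrose. This matters because the effect rests on one laboratory's work. If they do not, inspect the containers and look for stray odors. Then prioritize knockdowns that remember well after plain paper but show a reliably smaller sucrose-induced drop than their controls. Describe these as candidates for regulating memory expression, since a lower score does not establish erasure.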